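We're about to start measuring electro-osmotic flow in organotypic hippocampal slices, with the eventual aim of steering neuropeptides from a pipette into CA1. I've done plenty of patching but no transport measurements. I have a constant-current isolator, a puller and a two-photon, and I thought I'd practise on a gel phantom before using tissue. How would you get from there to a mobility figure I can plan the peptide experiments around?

I'd image a neutral marker moving in a uniform, measured field. Practise in 0.5% agarose in a rectangular channel, with Ag/AgCl electrodes behind agar bridges. Check your isolator first: 10 V/cm across 1 mm² of saline needs about 1.5 mA.

Puff in Texas Red 70 kDa dextran at roughly 0.5 mg/mL, withdraw the pipette and track the spot's centre at 5, 10 and 20 V/cm in both polarities. Keep bath levels equal, watch temperature and measure the local field with two recording pipettes. The slope of velocity against field is your mobility.

Repeat in CA1 in about six slices, expecting a few µm/s at most. Then run your labelled peptide, since its charge, label included, can assist or oppose the flow. Around a pipette, expect velocity to fall with distance squared.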